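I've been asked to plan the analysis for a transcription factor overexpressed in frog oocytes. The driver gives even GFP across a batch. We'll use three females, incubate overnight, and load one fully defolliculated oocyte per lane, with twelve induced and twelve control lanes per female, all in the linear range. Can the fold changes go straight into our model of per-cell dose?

I'd be reading a cellular level from a lysate, and lysates usually merge contributors that may behave differently. Merged signals can hide strong effects, as when aligned helices in silk look randomly arranged in one spectral band, probably because two types cancel.

For that to mislead me, responding and unresponsive cells would have to share a measurement. They do in fly fat body, where a driver with uniform GFP can build up another protein in a minority of cells, so that a tissue blot understates their dose unless staining supplies the fraction.

But an oocyte stripped of its follicle cells is one cell. A nonresponder will show up as its own weak lane and can't dilute its neighbour. I'll divide each lane's signal by the mean of that female's controls, enter those values individually, and treat females as the biological replicates.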